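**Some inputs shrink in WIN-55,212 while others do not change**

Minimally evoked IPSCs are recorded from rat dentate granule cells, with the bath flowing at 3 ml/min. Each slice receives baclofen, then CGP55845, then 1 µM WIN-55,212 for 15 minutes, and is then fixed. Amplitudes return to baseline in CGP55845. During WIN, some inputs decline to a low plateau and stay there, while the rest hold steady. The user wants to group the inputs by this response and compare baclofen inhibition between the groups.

**Likely explanation:** The electrode is recruiting CB1-sensitive axons in some recordings and insensitive axons in others, as expected.

**What to rule out:** Prolonged WIN causes trouble when another measurement follows it in the same slice. The compound is lipophilic and washes out poorly, so the next drug is tested on a suppressed input. That order calls for a 2-minute pulse under fast, warm perfusion, followed by verified recovery. In this protocol, WIN is the final drug. The baclofen measurement is complete before it arrives, so the long application and the existing flow rate can stay. The plateau also provides more sweeps for classification.

**Procedure:**

1. Check that the baseline and series resistance were stable, using your normal exclusion criteria.
2. Average the baseline sweeps and the sweeps at baclofen's steady effect, including failures in both.
3. Calculate baclofen inhibition as 1 − (baclofen mean/baseline mean).
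4. Confirm for each input that the amplitude recovered in CGP55845, which argues against rundown. Use this recovered period as the reference for WIN.
5. Average the last five minutes in WIN. Call the input sensitive if the decrease clearly exceeds the variation in its reference period, applying one criterion to every cell.
6. Inspect the time course. A gradual decline after WIN arrives fits a drug effect, whereas an abrupt switch to complete failures may mean that the electrode lost the axon. Leave doubtful inputs unclassified.
7. Compare baclofen inhibition between the groups, accounting for cells that came from the same animal.
8. Keep using a fresh slice for each recording, and clean the chamber and tubing between slices, because WIN can cling to them.

**Outcome:** Suppression that lasts until fixation needs no remedy. Group the inputs and analyze them as planned.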